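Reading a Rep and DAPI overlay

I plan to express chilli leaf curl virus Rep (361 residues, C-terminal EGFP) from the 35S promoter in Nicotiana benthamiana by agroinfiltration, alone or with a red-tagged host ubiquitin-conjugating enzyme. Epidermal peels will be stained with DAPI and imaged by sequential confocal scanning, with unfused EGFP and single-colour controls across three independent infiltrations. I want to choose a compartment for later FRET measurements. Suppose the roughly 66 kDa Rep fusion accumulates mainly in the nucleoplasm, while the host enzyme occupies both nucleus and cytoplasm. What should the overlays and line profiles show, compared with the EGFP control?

Your green channel reports folded EGFP, whether or not the attached Rep is active, so it is fair to ask whether the tag has disabled it. To change this answer, though, the tag would have to redirect the protein. Rep's DNA-binding and nicking domain lies at the opposite end, and nuclear import doesn't require catalysis. Gross misfolding would more likely give weak signal or aggregates than nucleoplasmic accumulation. Activity matters for later functional claims, but little for these overlays.

Cleaved EGFP could also give green nuclei, since at 27 kDa it diffuses through nuclear pores. If that were the main signal, or Rep contributed no targeting, the cells would resemble your unfused control, with obvious cytoplasmic fluorescence. Predominantly nuclear signal from a 66 kDa fusion argues for import or retention. Sequential scanning and your single-colour controls cover bleed-through.

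Expect Rep's green to overlap DAPI, giving cyan nuclei with little cytoplasmic signal. Along a line through the nucleus, green and blue should rise and fall at about the same boundaries, probably dipping at the nucleolus, although green needn't follow bright DAPI chromocentres. With the host enzyme, nuclei should appear yellow in the red and green merge, or whitish with DAPI, while red continues into the cortical cytoplasm and strands. Unfused EGFP should also peak over DAPI, but with additional cytoplasmic peaks and a lower nuclear-to-cytoplasmic ratio than Rep. The vacuole stays dark throughout. Choose the nucleoplasm for FRET, which will test whether the shared location reflects molecular proximity.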